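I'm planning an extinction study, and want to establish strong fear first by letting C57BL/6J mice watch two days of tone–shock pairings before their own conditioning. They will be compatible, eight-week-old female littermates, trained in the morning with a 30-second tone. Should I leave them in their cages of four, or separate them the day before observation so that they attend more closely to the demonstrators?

Most people would worry about fighting in shared cages, but that is unlikely among compatible female littermates. I'd look instead at the change in living conditions just ahead of training. A holding period can alter how a healthy organism responds afterwards. Adult rat insulin-producing cells, for instance, stay alive through a week without serum yet can stop dividing in response to glucocorticoids, and nobody knows why.

Your holding period would be the time spent alone. You would risk starting with weaker fear, and mistaking low freezing later for successful extinction.

Leave them in fours. Despite the hope of greater social interest, C57BL/6J observers isolated from 24 hours beforehand freeze less during their own conditioning. The evidence is thin and the mechanism unknown. Keep the same companions for two to four weeks and overnight between sessions, separating them only for procedures and about 15 minutes before conditioning.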